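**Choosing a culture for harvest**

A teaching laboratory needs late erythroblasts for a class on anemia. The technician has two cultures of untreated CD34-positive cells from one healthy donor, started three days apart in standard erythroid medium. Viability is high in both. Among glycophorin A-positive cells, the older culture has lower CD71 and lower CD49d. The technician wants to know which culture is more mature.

The older culture is more mature, since both markers decline during normal terminal differentiation. That reading becomes unsafe when heme synthesis is defective or cells are loaded with iron. Both markers can then fall in cells that remain immature, and stained cytospins must decide the order. These, however, are untreated healthy cells in standard medium, the conditions under which marker staging was established. Gate on live, single, nucleated erythroid cells, apply the same marker gates to both samples, and harvest the culture with the larger late fraction.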